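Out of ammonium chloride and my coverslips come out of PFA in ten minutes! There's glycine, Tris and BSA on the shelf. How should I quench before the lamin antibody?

Use the glycine, at 100 mM in PBS for 10 minutes at room temperature. Dissolve 75 mg in 10 mL of PBS, or 375 mg in 50 mL. It dissolves quickly, needs no pH adjustment if it's ordinary free glycine, and is a standard substitute for ammonium chloride because its amine mops up leftover aldehyde.

Take the coverslips out of PFA on time, rinse twice in PBS, and add enough glycine to cover them, about 0.5 mL per well in a 24-well plate or 2 mL in a six-well. If the solution isn't ready, let them wait in PBS. That does no harm, whereas extra fixation can mask lamin epitopes.

After quenching, rinse in PBS and permeabilize with 0.2% Triton X-100 for 10 minutes. Block for 30 minutes in 3% BSA in PBS, which is 0.3 g in 10 mL, then add the lamin antibody in blocking buffer at your usual dilution. Start the BSA dissolving during the quench, as it takes a while and foams if shaken.

Tris works too, and is quicker if you already have a 1 M stock at pH 7.4 to 8. Add 0.5 mL to 9.5 mL of PBS and use it for the same 10 minutes. Just avoid unadjusted Tris base, which is too alkaline.

Neither swap should require any change to your antibody incubation or imaging settings.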